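Size-exclusion chromatography is used to show that proteins form a complex. Yet clean trimers of the synaptic protein gephyrin run separately from a shortened form of its partner collybistin. Larger gephyrin assemblies or brain lipids allow a stable complex, probably by favouring an additional gephyrin contact.

Similarly, an antibody fragment can recognise histones H2A and H2B together on a blot, where they probably reassociate, but neither alone. In both cases, testing minimal components hides a real interaction.

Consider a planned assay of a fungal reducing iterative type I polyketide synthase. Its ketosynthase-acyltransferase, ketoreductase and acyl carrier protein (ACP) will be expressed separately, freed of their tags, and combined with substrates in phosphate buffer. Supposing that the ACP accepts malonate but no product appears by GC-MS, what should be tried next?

Here too, partners must meet without their usual support. The ACP lacks its tether, as gephyrin lacked lipid and each histone its mate, so an active ketosynthase could look dead. This false negative occurs with one bird synthase, possibly through poor docking, and is worth suspecting in a fungus.

Unlike lipid, a tether cannot simply be added back. Instead, try naturally free-standing *E. coli* holo-ACP, ideally in the first assay, since it can succeed where new boundaries and conditions fail. Compare both carriers at 100 µM holo-protein with 5 µM ketosynthase, verifying carrier loading and ketosynthase priming. Cerulenin-sensitive product with only the bacterial carrier would implicate the excised ACP. If both fail, the ketosynthase fragment is also suspect, and the intact enzyme should be tested.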